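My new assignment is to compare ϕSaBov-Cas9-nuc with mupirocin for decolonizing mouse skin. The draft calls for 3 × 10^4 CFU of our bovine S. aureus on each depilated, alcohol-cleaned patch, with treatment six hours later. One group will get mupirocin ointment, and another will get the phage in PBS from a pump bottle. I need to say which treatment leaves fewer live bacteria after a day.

The pump bottle is what I need to change. However well this phage performs in broth, spraying it on skin in plain liquid doesn't measurably lower the burden, even at a multiplicity of 500. An equal dose swabbed on in hydrogel does. As drafted, I'd be ranking mupirocin against a delivery failure, and might then waste weeks rebuilding a sound construct.

I suspect that the droplets evaporate and the parched cells can't express Cas9, but I don't need that guess to be right to choose the vehicle.

Each patch needs 500 × 3 × 10^4, or 1.5 × 10^7 particles, mixed into Dynarex hydrogel. I'll add a group given non-targeting phage in that gel and another given ointment base, then read each treatment against its own control at 24 hours. I'll also note whether the patches stay damp for as long as killing takes in broth.

None of this tells me that the phage will match mupirocin, but it makes the comparison worth running. I'm rewriting the phage arm as a swabbed gel.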